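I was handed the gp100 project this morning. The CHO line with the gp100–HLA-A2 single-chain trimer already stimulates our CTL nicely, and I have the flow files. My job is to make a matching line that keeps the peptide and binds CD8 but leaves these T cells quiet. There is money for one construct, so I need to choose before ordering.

My instinct is K66A, but its reputation comes from other peptides, and a half-disabled ligand could still fire these cells. It might also reduce surface expression, tether or no tether. I'll order V152E in the gp100 trimer, counting along the mature heavy chain, as it is likelier to be silent and well expressed. Only two specificities back that choice, so I'll test bright stable clones matched to wild type. After three hours of coculture, I need CD107a, IFN-γ and TNF all down at the untransfected baseline.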